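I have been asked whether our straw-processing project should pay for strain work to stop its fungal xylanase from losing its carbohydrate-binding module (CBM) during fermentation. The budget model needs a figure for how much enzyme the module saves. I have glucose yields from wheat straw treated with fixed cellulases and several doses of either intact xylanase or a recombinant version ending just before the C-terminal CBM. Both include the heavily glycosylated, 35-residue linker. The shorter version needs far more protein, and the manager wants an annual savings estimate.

Before pricing anything, I need a third protein: the catalytic domain with the linker removed too. A leftover glycosylated linker can make an enzyme worse on biomass than its bare domain. Our comparison would credit that entire handicap to the CBM, potentially inflating its value severalfold. Findings differ between laboratories, so I must test our own enzyme.

I will express all three forms in one host. Using a structural model, I will end the shortest a few residues past the last catalytic helix, before the Ser/Thr-rich stretch, since cutting tightly may cost stability. I will measure melting temperatures, hydrolyze well below the lowest, and lengthen the bare domain if it is unstable in the assay.

Next I will measure molar activities on isolated xylan and straw. Good xylan activity and normal stability cannot clear the linker, because its penalty may appear only on biomass.

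Dosing by moles, I will titrate each form into fixed cellulases over at least a hundredfold range, with closely spaced low doses. I will use our process solids loading, since CBM benefits can shrink at high solids. Then I will interpolate the dose D giving equal glucose at a fixed time. I need several targets and uncertainty estimates, because flattening curves magnify small yield differences.

The net benefit of the CBM with its linker is D(bare)/D(intact). The leftover linker's effect is D(with linker)/D(bare). Multiplying them gives our existing comparison. If the linker ratio is near one, the controls agree. If it is clearly higher, I will lead with the net benefit and show both, noting that neither isolates the CBM perfectly because a free-ended linker may behave differently.

That distinction could change the spending decision. If much of the loss comes from the linker, simply producing the bare domain deserves costing alongside the strain work.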